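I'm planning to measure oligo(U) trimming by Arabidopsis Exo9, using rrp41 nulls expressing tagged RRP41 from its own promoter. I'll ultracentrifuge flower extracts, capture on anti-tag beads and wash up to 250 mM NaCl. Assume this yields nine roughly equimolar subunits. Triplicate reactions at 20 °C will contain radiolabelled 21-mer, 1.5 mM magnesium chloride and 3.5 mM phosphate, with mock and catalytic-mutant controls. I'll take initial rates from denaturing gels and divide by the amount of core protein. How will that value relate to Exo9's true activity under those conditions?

The calculation holds if the measured trimming comes from Exo9 and the measured protein represents working Exo9. One concern is that the tag also captures unassembled RRP41. A large free pool would appear as an excess of that subunit, however, and the preparation is roughly equimolar. A small pool would have to be far more active than the complex to matter, which is unlikely because RNase PH-type subunits generally rely on their neighbours to form a productive RNA-binding site. Contaminating nucleases should be exposed by the mock and catalytic-mutant controls.

The denominator is less certain, because stoichiometry does not show that every core is competent. Some could be damaged, obstructed by beads or occupied by endogenous RNA, all of which would lower the result. A twofold error would require half the cores to be unavailable. Nothing here points to a loss that large, since the complex is natively assembled, supports a viable plant and is gently purified, although only an active-site titration would measure the fraction.

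The value should therefore be a reasonable estimate of Exo9's specific activity on this substrate under these conditions, with any inactive fraction making it somewhat low. Rates should come from early points that scale with enzyme amount, and each product band should be weighted by the nucleotides removed, since loss of the 21-mer counts only the first step. The RNA concentration should be reported alongside the result, because a rate at trace substrate reflects catalytic efficiency and is not a maximal turnover number.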